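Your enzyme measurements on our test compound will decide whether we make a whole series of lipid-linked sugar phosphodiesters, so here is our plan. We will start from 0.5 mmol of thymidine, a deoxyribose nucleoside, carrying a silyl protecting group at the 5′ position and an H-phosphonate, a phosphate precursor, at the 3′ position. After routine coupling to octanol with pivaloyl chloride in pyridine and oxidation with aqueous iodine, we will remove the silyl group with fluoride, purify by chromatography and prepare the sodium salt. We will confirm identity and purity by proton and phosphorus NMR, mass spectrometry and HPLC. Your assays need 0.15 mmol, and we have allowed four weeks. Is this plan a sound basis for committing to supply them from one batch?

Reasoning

You need 0.15 mmol from 0.5 mmol, which is a 30 percent overall yield. As an illustration, 75 percent for coupling and oxidation, 85 percent for deprotection and 75 percent for purification and salt exchange would give about 48 percent, or 0.24 mmol. It would take a substantial additional loss to leave us short.

The most vulnerable species is the neutral H-phosphonate diester, which can hydrolyze or react further if left with excess pivaloyl chloride. However, octanol is an unhindered primary alcohol that couples quickly, and aqueous iodine oxidizes the intermediate much faster than water cleaves it. The routine procedure already keeps that exposure brief.

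Next I would ask whether the product can attack itself during deprotection or storage. In a ribose compound, a free 2′ hydroxyl sits beside the 3′ phosphate and can close a five-membered ring, causing migration or cleavage. Thymidine has no such hydroxyl. The 5′ hydroxyl released by fluoride is much less favorably placed, and by then the phosphorus belongs to a negatively charged diester that repels nucleophiles and has only poor leaving groups. It should survive both fluoride and subsequent handling in water.

That leaves isolation. An octyl chain on a charged head group makes the compound somewhat soap-like, but eight carbons should leave the sodium salt water-soluble while giving useful chromatographic retention. Any alkylammonium counterions carried through would inflate the weight, yet your salt exchange addresses them and proton NMR would reveal what remains. Phosphorus NMR, mass spectrometry and HPLC cover the likely side products. The reactions themselves take days, leaving ample time for purification within four weeks.

Yes, this is a sound basis for committing to one batch. I am reasonably confident that it will supply the 0.15 mmol we need on schedule, so please go ahead as planned.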